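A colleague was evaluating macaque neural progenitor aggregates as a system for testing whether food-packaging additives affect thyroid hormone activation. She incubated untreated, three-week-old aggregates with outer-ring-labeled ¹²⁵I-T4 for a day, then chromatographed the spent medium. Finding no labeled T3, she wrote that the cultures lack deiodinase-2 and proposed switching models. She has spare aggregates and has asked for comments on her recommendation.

The conclusion is premature, because T3 that was retained or degraded would never reach her sample. Young cerebral organoids can give this false negative. Its cause is unsettled, and it may not apply to macaque aggregates, so she should test a sonicate, adding unlabeled T3 to compete for deiodinase-3.

She can start by sonicating PBS-washed pools in ice-cold 0.1 M phosphate with 0.25 M sucrose and 1 mM EDTA. Once a protein aliquot is reserved, each 200 µL reaction needs 20 mM dithiothreitol, 50–100 µg protein, 10 nM unlabeled T3, 1–2 nM T4, and around 100,000 cpm tracer purified that day. Reactions and tissue-free blanks spend 1–3 hours at 37°C before whole-reaction extraction with two volumes of cold methanol. The centrifuged extract is diluted with 20 mM ammonium acetate and chromatographed.

Twice the net fraction of counts in T3, multiplied by pmol T4 and divided by mg protein and hours, gives enzyme capacity. Formation must be linear, consuming under 20% of substrate. Activity suppressed by 100 nM T4 but largely spared by 1 mM propylthiouracil would overturn her conclusion.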